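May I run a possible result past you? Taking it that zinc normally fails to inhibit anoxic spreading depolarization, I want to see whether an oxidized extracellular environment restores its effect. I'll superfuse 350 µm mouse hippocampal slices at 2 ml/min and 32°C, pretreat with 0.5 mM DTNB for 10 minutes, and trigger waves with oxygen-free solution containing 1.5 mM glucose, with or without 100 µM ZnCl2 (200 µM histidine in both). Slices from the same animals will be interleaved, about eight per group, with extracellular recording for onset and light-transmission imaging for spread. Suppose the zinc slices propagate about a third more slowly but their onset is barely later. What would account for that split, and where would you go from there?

Let's write down what the groups share and where they differ. DTNB could itself slow the wave, since oxidizing NMDA receptors reduces their activity. But both groups receive the same treatment, and the slices are interleaved. To mimic a zinc effect, its action would have to differ systematically between groups by enough to cut speed by a third, and we have no reason to expect that. If oxidation makes the tissue more sensitive to zinc, that is the effect we are looking for.

Histidine cancels less exactly, because much of it is bound to zinc in one group and free in the other. Free histidine might strip endogenous zinc and speed up the control waves. However, it is a modest chelator, and we are assuming that zinc has little influence on the ordinary anoxic wave. It is unlikely to explain a difference this large, though it does mean free zinc is well below 100 µM.

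Now we can look at the two clocks. Onset mostly measures the minutes needed to exhaust ATP and lose pump function. Propagation measures how quickly released potassium and glutamate recruit neighbouring tissue, a process that zinc can restrain through NMDA receptors and other channels. Slower travel adds little to the electrode's latency. As a rough example, dropping from 3 to 2 mm/min over half a millimetre adds only five seconds.

We would therefore read the split as real inhibition of spread by zinc in oxidized slices, with little change in the energy failure that starts the wave. Next we should run zinc and no zinc, with and without DTNB, in the same animals, to measure the restoration directly as an interaction. We would then test whether a reducing agent such as TCEP reverses it, avoiding DTT because it binds zinc strongly, and whether NMDA receptor blockade occludes the slowing.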